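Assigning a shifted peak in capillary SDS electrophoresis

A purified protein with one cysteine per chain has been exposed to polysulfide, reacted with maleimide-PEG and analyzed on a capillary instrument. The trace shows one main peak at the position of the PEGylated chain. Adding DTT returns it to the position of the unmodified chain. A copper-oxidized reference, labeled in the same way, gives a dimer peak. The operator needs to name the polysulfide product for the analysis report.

Inject polysulfide-treated protein that has received neither maleimide-PEG nor DTT before naming the product. Chains joined by a sulfur bridge can separate during labeling and emerge with DTT-removable PEG. This happens in the tube, so a capillary is misled just as a gel is, and a completely crosslinked sample may show no dimer peak. The copper reference cannot reveal this because ordinary disulfides survive labeling.

1. Treat 20 µM protein at pH 8 for 15 minutes at 30 °C with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide. Include a cysteine-free control and, if the protein is a variant, its wild type and the other single-cysteine forms.
2. Divide each reaction into three vials. Keep one unlabeled, add 1–5 mM maleimide-PEG to the others, and follow with excess DTT in the last.
3. Run them in one sequence in non-reducing SDS buffer, without boiling.
4. From each construct's unlabeled trace, calculate the crosslinked fraction as dimer/(dimer + monomer), using peak areas corrected for migration time.
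5. Obtain intact masses with and without iodoacetamide. Sulfur adds 32 Da, alkylation adds 57 Da and a trapped persulfide adds 89 Da. Search the dimer range as well, since MALDI can give monomer signals from dimeric samples.

If the unlabeled trace shows monomer, the reversible shift supports a persulfide or longer sulfur chain. If it shows dimer that disappears on labeling, report a probable labile sulfur bridge. Dimer that yields only to DTT fits a disulfide. A two-cysteine monomer that takes no label may be bridged internally, with extra sulfur mass and no alkylation indicating a polysulfide bridge.

Bridge cleavage is inferred from limited, qualitative gel evidence, so let the paired traces decide for your protein. If no unlabeled material is available, report "DTT-reversible adduct, consistent with a persulfide or a labile sulfur bridge."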